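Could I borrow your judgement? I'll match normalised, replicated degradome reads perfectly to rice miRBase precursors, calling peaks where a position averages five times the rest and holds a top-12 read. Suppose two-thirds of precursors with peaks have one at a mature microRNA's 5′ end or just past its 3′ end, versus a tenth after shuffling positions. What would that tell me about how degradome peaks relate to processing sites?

It would tell you that degradome peaks are strongly concentrated at microRNA processing sites. Dicer-like cleavage leaves 5′ monophosphate ends at the mature sequence's first nucleotide and just past its last, exactly where you find them. Could the fivefold cutoff be admitting random decay? Some, perhaps, but random fragments would hit those boundaries at about the shuffled rate, so they would dilute the agreement and could not lift it from a tenth to two-thirds. Another cutoff might shift the exact fraction, but is very unlikely to close a roughly sevenfold gap. In most precursors with peaks, then, the degradome supports an annotated processing site.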